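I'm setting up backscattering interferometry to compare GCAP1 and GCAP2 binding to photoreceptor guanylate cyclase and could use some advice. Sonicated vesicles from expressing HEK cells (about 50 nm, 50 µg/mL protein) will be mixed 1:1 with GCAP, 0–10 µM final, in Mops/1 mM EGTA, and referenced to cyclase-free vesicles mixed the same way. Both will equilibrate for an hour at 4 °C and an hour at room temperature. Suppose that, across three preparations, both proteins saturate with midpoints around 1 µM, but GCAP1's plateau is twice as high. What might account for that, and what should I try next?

The obvious reading is that both GCAPs bind the cyclase with similar apparent affinity, but GCAP1 produces a larger signal. Plateau height reflects the refractive index change per complex, including conformation and hydration, as well as the number of complexes. GCAP1 could therefore cause a different rearrangement, or occupy more sites. Height alone cannot establish twice the stoichiometry.

Micromolar protein also raises bulk refractive index and can stick to membranes, which could mimic binding if left uncorrected. However, your reference contains the same GCAP concentration and matched vesicles, so both contributions subtract out. Any small mismatch would tend to give a sloping line, which poorly explains reproducible saturation across three preparations.

Next, try competition on a single vesicle batch. Saturate with one GCAP and titrate in the other, treating the references identically. Shared or mutually exclusive sites should move the signal toward the competitor's plateau, whereas independent sites should give roughly additive signals. The straightforward interpretation holds: both bind in a cyclase-dependent way at around 1 µM, forming complexes that differ in structure or number.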